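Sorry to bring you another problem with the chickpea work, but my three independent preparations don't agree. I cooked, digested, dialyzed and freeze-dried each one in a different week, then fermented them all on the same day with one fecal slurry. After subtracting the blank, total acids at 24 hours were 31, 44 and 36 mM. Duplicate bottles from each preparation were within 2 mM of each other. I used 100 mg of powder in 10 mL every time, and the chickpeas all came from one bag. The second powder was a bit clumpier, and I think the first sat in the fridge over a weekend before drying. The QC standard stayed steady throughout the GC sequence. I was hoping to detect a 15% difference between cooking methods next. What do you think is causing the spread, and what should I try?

My best bet is that the powders contain different amounts of starch, since your duplicates and QC largely clear the fermentation and GC. Small differences in cooking, cooling, mashing or amylase activity change how much chickpea starch escapes digestion. Next is uneven dialysis: leftover sugars would make the second powder both clumpier and more productive. Moisture alone would lower its yield. Acids can also survive dialysis and might add to the spread, since the blank doesn't correct for them. The fridge weekend could have allowed further digestion or starch retrogradation in the first, but it wouldn't explain the second.

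Measure moisture, total starch and soluble sugars in all three powders, and acids in uninoculated suspensions at your usual 10 mg/mL. If sugars track the 24-hour totals, redialyze a portion of each and ferment again, expecting the values to converge. If starch tracks them, standardize cooking and cooling times, sieve size and enzyme activity. Either way, fix the dialysis schedule, freeze immediately afterward and store powders with desiccant. In future runs, subtract each bottle's time-zero acids, then the blank's change. Record recovered mass too, so you can express acids per gram of original chickpea.

Your current CV is about 18%, though three preparations give only a rough estimate. Detecting 15% would take over 20 preparations per method, compared with about four at a 5% CV. I'd make three more side by side to check the improvement, then compare methods using four to six independent cooks each. Digest every method together in each batch and analyze within batches, so weekly variation largely cancels.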